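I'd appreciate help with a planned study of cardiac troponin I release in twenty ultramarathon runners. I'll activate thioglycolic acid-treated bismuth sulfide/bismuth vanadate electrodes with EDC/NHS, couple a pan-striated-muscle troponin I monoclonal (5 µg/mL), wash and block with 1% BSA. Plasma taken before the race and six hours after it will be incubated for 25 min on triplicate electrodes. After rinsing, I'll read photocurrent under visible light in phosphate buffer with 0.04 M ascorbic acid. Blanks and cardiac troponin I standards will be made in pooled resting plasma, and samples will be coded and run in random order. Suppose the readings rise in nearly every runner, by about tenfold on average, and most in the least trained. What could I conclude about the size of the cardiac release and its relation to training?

Your electrode reports whatever its antibody captures, and a pan-striated-muscle antibody binds fast and slow skeletal troponin I as well as the cardiac form. An ultramarathon damages a large mass of skeletal muscle. As rough figures, cardiac troponin I afterwards reaches tens to hundreds of pg/mL, whereas skeletal troponin I can reach many ng/mL. Even equal amounts would spoil your estimate, and here the skeletal forms will probably dominate. Cardiac standards only express that mixed signal in cardiac units. Less trained runners also tend to suffer more muscle damage, which would produce the very trend you describe.

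Other plasma proteins could stick to the electrode or hinder binding, too. However, BSA blocking, rinsing and standards made in plasma cover most of that background. Modest post-race changes in bulk protein are a much less likely source of a tenfold rise than proteins the antibody actually recognises.

You could conclude that total immunoreactive troponin I rose, most in the least trained, probably mainly through skeletal muscle injury. You could not infer the size of the cardiac release or its relation to training, although some cardiac release is likely. For that, use a cardiac-specific antibody, such as one against the cardiac N-terminal extension, and check it against both skeletal isoforms at post-race concentrations. Alternatively, run the same plasma on a validated high-sensitivity cardiac troponin I assay. Measuring creatine kinase or skeletal troponin I alongside would show how closely your original signal follows muscle damage.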